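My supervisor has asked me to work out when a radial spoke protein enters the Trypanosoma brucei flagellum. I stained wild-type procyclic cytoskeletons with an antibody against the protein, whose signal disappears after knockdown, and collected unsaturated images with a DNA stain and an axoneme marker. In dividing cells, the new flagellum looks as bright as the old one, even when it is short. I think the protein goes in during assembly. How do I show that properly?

Most people would start by comparing brightness per unit length between the two flagella, and here that is the right approach. It becomes unreliable when the signal comes from a C-terminal fusion, which can lose a late protein's bias towards the old flagellum, perhaps because the 3′ untranslated region has been swapped or the tag hinders an interaction. You stained the native protein in wild-type cells, so neither can have happened.

Find cells with one nucleus and two kinetoplasts, and trace both flagella in the marker channel. The one arising nearer the posterior end is new. Leave out stretches where they overlap. Sum the antibody signal along each trace, remove local background, and divide by the length measured. Then express the new value as a fraction of the old, and plot it against the full length of the new flagellum.

If the points cluster around one from short flagella to long ones, conclude that the protein is incorporated as the axoneme assembles. You do not need additional cell lines to say so.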